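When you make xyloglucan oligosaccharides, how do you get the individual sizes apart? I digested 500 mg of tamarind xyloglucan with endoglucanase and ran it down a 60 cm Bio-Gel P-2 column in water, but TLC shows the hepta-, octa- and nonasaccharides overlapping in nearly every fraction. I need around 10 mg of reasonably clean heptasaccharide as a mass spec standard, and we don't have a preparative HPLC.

I'd simplify the mixture with β-galactosidase before separating it. The octa- and nonasaccharides are the heptasaccharide with one or two extra galactoses, so removing those turns your contaminants into product. The heptasaccharide starts as only about a tenth of the digest, and a 60 cm column will struggle to resolve it, especially with 500 mg loaded.

1. Pool and dry your fractions, then dissolve about 100 mg at 10 mg/mL in 50 mM ammonium acetate, pH 4.5.
2. Run a pilot on 1 mg portions with Aspergillus niger β-galactosidase, trying roughly 1 and 10 U at 40°C. Check at 2, 8, 24 and 48 hours, because one galactose comes off more slowly. Use a purified enzyme, as crude preparations can degrade the heptasaccharide too, and don't substitute the E. coli one.
3. Follow the reaction on silica TLC in butanol, acetic acid and water (2:1:1), developing twice and staining with thymol or orcinol in sulphuric acid.
4. Scale up the best condition. Stop it by boiling for 10 minutes, spin, and concentrate.
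5. Load 20 to 30 mg at a time on the P-2, in no more than 1% of the bed volume. For a 1.6 cm wide column, run at about 0.1 mL/min and collect 1 mL fractions. Free galactose will elute well after your product.
6. Check fractions by mass spectrometry before pooling and freeze-drying. The sodium adduct should be at m/z 1085, with little at 1247 or 1409. You should have enough to discard the leading edge and still clear 10 mg.

If you can't get the enzyme, use the same small loads on fine or extra-fine P-2, ideally 120 to 180 cm with columns in series. Keep the late side of the peak and rerun it once or twice. If time matters more than money, the purified heptasaccharide is sold commercially, and even 1 mg goes a long way as a mass spec standard.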